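Seeing blistered outlines in HeLa cells stained with SiR-actin, a hasty observer would record an irregular cell shape. But the stain itself can raise those blisters, probably by gripping and stabilising actin filaments, even while division timing stays normal. A label can pass one health check and still distort the feature being measured.

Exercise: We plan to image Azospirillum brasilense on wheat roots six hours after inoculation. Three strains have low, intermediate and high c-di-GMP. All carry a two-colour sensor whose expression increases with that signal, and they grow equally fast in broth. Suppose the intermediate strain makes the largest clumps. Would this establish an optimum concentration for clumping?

Solution: Every shape here is read from living cells containing a probe, so the probe may help to determine it. Clump size corresponds to the cell outline, and broth growth offers the same weak reassurance as division timing. Unlike an added stain, however, the sensor becomes more abundant along the very series being compared.

In squid symbionts, such a sensor can disrupt aggregation in the highest-signal strain, probably through heavy expression. If that also occurs on wheat, a steadily rising relationship could acquire a false peak.

The optimum is therefore unproven. Inoculate separate plants with versions bearing constitutive GFP alone, at equal doses, and image at six hours. Draw the size curve from these plants, where a real peak should persist. Retain a strain's sensor readings only when its clump area, count and compactness match that reference, examining the high strain first.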